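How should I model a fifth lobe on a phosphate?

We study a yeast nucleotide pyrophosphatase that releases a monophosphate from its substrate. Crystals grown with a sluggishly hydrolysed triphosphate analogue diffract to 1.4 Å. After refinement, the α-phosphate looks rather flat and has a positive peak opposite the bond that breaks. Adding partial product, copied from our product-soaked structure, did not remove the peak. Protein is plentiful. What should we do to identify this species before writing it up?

You have not excluded a mixture yet, because your soak may show the wrong product conformer. In-line attack inverts phosphorus and leaves the incoming oxygen on the attack axis. Product generated inside a crystal can stay that way even when neither metal nor leaving group remains ordered. Added product can shift and rotate, vacating that oxygen position. Get your reference by letting your own co-crystals react to the end.

1. Repeat the analogue co-crystallization exactly and leave the drops alone. Feeding them more analogue can keep substrate in the site.
2. Measure hydrolysis by assaying drops or by phosphorus-31 NMR. For an observed first-order rate constant k, 95% conversion takes roughly 3/k. Collect several ages, as the lattice may change the rate.
3. Verify completion in omit maps. The β- and γ-phosphates should be gone and the monophosphate well defined. Use phosphorus anomalous differences too, if measurable. Without this independent check, your argument would be circular.
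4. Begin with a ligand-free model and place the phosphate from omit density alone. Reproduce the pose in several crystals.
5. Superpose this structure and your soak on the puzzling one. Ask which puts an oxygen in the fifth lobe.
6. Refine substrate at occupancy q and the aged product at 1 − q, restraining both to be tetrahedral. Take q from the leaving group, provided it departs once cleaved.

A pentacovalent model may fit the lobe just as well, so look for what a mixture specifically predicts. The leaving group should be weaker than the α-phosphate, its B-factors should be inflated at full occupancy, and the attacking water should fade. Flatness proves little, since two opposed tetrahedra can average to a flat shape.

Support for this behaviour is limited to one enzyme. Your product might relax or escape before collection, which the age series will help reveal. If both preparations give one pose, either will do.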